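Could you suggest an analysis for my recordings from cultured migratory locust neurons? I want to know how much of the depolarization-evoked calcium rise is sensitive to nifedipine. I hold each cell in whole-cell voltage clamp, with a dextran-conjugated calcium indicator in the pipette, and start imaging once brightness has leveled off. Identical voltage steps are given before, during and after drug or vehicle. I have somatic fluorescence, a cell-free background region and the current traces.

A standard within-cell comparison will do. Indicator trouble in cultured locust neurons arises with bath-loaded AM esters, several of which end up in intracellular compartments or are expelled. Your dextran conjugate enters the cytosol directly from the pipette, so that concern does not apply, and you can keep your dye.

1. Subtract the background region from the somatic signal in every frame.

2. Take F₀ as the mean resting fluorescence before treatment and calculate ΔF/F = (F − F₀)/F₀.

3. Measure each response as its peak minus the level just before the voltage step, then average the responses within each phase.

4. For each cell, calculate percent inhibition as 100 × (1 − response during treatment/response before treatment).

5. Compare drug cells with vehicle cells at matching times, since calcium currents often run down during whole-cell recording. Apply your usual limits for leak and access resistance.

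Report the difference with a confidence interval, accounting for cells that share a culture. Show the washout values and currents alongside it, and describe the result as the nifedipine-sensitive fraction at your concentration.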